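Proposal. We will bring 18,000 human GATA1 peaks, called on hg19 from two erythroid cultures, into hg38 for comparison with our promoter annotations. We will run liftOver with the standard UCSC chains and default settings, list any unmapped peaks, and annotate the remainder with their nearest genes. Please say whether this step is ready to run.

Review. The plan relies on one source of matches and sets aside whatever it fails to place. That can mislead when sequences have diverged enough for the outcome to depend on a program's anchoring and filtering rules. In a human-to-mouse comparison, liftOver misses many real orthologues for this reason, and a peak should be called non-alignable only after an independent multispecies alignment fails too.

However, hg19 and hg38 are both human assemblies. Their corresponding sequence is nearly identical, so there is no deep divergence for the aligner to struggle with, and no evolutionary claim rests on the leftovers. A second alignment is unnecessary. Run liftOver with the hg19-to-hg38 chains at the defaults, record the unmapped peaks as proposed, and go on to annotate the converted ones.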